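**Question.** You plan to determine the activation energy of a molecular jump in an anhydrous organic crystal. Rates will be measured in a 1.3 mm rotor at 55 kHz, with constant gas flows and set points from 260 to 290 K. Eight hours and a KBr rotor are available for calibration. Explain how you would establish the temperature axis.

**Model answer.** The result depends on a scale inferred indirectly. If one method supplies every point, its bias never appears as scatter, and the fitted uncertainty is too small. Calculations of ring aromaticity show a similar pattern: a standard method exaggerates antiaromaticity in some excited molecules although its spin diagnostic look healthy. The cause is unknown, and another method is needed to reveal it.

Here the thermometer is that method, and an exaggerated span would make the activation energy too small. Near room temperature, KBr ⁷⁹Br T1 can overstate the span by half despite matching the set points, and can lie about 10 K from the shift thermometer. This is unexplained and varies between laboratories, so it must be checked locally.

I would measure both at three or more set points, using the experimental spinning and flows, with the shift anchored under slow spinning and corrected for drift. I would then run sealed neat methanol, using T = 409.0 − 36.54Δ − 21.85Δ², with T in kelvin and the peak separation Δ in ppm. I would adopt this scale if another span agreed within 1–2 K. If none agreed, I would report the range of activation energies across scales.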